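A result with two supports can stay standing when I knock one away. That connects both things I've been reading. A fragment of the protein Alix touches its partner in two places. A mutation can destroy one contact while the pair still purify together, so the experimenter wrongly records binding as unharmed.

Then there are lamins, which both interlock beneath the nuclear membrane and fasten to it by a lipid. A mutant that barely interlocks can still sit in the right place. Testing with and without the fastening brings out the defect.

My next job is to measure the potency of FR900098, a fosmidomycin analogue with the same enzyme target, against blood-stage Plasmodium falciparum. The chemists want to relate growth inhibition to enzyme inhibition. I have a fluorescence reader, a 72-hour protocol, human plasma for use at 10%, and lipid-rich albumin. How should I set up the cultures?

Growth may have two supports as well, in which case weakening one will look unimpressive. Isoprenoid synthesis is my broken contact, and prenols taken from the medium are my fastening. I could underrate the compound and send the chemists chasing poor uptake.

For fosmidomycin itself, 10% plasma is protective, probably owing to geranylgeraniol, and delipidation brings the IC50 down about threefold. I only suspect the same of the analogue, so I'll run both drugs in whole and delipidated portions of each donor's plasma, with solvent dialysed out and fatty acids and cholesterol replaced. Adding 5 µM geranylgeraniol should raise its IC50 if I'm right. I can't remove this support as cleanly as a lamin's anchor, since extracted plasma and the albumin both leave some salvage. For that baseline I'll request a prenol kinase knockout.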